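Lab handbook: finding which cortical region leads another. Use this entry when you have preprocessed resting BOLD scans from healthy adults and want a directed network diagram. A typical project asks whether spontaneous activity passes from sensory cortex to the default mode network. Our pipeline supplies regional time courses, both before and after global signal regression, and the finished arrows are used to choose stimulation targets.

1. Before regression, find each region's lag τ maximizing corr[region(t+τ), gray matter mean(t)]. This most likely reflects local hemodynamic response timing more than blood travel.
2. Replace region(t) with region(t+τ) before assigning arrows. Global regression alone is insufficient because network signals carry similar delays.
3. Check whether wide-field checkerboard stimulation reproduces your visual cortex lags, since published evidence is mixed. A match shows that synchronous input can imitate propagation.
4. Withhold arrows that vanish after shifting. The correction is approximate, so they remain unproven rather than disproven.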